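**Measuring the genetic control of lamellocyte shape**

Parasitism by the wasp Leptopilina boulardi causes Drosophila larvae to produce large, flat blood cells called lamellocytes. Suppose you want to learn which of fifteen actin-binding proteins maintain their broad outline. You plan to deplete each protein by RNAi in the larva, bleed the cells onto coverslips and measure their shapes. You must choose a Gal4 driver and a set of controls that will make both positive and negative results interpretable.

Drive the knockdowns with Tep4-Gal4. Despite its reputation as a progenitor driver, it is active in lamellocytes and depletes target proteins effectively there.

Choose the positive control from frl, Rac2 and Cdc42, since silencing any of these makes lamellocytes stellate. The familiar plasmatocyte controls, WAVE and Arp2/3 RNAi, leave lamellocytes looking normal and so give a false impression of failure.

Set up crosses at 25°C with at least two lines per gene. After 48 hours, replace the parents with 5–8 female and 3–5 male wasps for two days. Bleed wandering third instars bearing melanized injection sites into Schneider's medium with 10% FBS. Spread the cells for one hour at 25°C on coverslips coated with 0.5 mg/ml concanavalin A, fix for 15 minutes in 4% paraformaldehyde, permeabilize briefly, and stain with anti-Atilla and phalloidin.

Calculate circularity as 4π × area/perimeter² across three biological replicates. For these fifteen genes, call a hit when independent lines shift circularity away from luciferase RNAi, using frl RNAi as the reference for a clear defect.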